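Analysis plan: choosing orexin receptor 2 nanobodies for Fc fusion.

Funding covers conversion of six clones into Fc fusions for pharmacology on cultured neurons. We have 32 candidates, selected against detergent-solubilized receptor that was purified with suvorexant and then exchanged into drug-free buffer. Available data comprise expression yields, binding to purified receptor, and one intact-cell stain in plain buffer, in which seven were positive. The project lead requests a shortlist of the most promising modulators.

Ranking will wait until we know which clones can bind from outside. The existing stain could exclude nanobodies that need a drug in the pocket, even though selection followed washout, and those are candidate allosteric modulators.

1. All 32 clones will be restained with vehicle, suvorexant itself, orexin A, and two structurally different antagonists. The first two conditions take priority.
2. Cells will receive 10 µM ligand for 30 minutes at 4°C, followed by an equal volume of 500 nM nanobody for one hour. All subsequent buffers will contain ligand at 5 µM or 100 times its Kd, whichever is higher. Preincubation doses will rise correspondingly.
3. After gating on a separate surface tag, any signal fivefold above ligand-matched, receptor-negative cells will make a clone eligible. The remainder will be unassigned pending permeabilized staining.
4. Ligand dependence will be confirmed by paired titrations.
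5. Eligible clones will be ranked on affinity, signaling effects, and radioligand dissociation, with any required partner drug present.

We will assume no particular recovery rate, because evidence across receptors is thin.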